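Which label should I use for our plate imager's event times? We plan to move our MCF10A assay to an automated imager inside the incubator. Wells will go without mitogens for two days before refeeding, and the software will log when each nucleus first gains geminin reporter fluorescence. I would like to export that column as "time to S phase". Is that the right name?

Call it "APC/C-Cdh1 inactivation". In MCF10A's first cycle after starvation, median EdU becomes detectable roughly an hour after reporter onset, although the two nearly coincide in cycling cells. That figure has limited support and may not fit your software's calls.

Image refed and cycling wells with identical onset settings. While cells are entering S phase, give 10 μM EdU for 15 minutes, fix, stain and match nuclei to their tracks. Plot median EdU against time since onset, in replicate. Rename the column only if both curves leave background at onset.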